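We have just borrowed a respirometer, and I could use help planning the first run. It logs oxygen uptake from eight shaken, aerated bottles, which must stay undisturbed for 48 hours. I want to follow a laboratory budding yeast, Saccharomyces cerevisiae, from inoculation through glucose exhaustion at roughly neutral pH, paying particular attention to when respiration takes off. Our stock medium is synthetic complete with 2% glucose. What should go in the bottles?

Most people would reach for concentrated buffer, but at neutrality as little as 35 mM citrate-phosphate stalls the onset of growth, distorting the timing you care about. The next temptation is exchanging all the acid-generating ammonium for urea, which can also hold growth back and sends pH climbing. Instead, fill the bottles with medium containing 2.5 g/L of each nitrogen source, ammonium sulfate and urea. Growth stays normal and most drift disappears, leaving little work for 16.5 mM Na₂HPO₄ plus 1.8 mM citric acid. Bring it to 7.0 and sterile-filter it. Confirm growth and final pH in a practice bottle.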